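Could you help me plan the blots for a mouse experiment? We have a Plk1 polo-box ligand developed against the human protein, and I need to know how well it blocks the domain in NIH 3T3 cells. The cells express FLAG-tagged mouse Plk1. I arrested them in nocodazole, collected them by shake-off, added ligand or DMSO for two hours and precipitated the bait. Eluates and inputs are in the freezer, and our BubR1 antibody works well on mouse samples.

The customary readout would be BubR1 recovered per unit of bait, but it can make your ligand look better than it is. BubR1 docks only after Cdk1 phosphorylates it. Inhibiting Plk1 can erode that priming, probably because Plk1 helps keep Cdk1 active. A third to over half of the signal may go without any competition, even with nocodazole and okadaic acid present.

I would build the experiment around PBIP1/CENP-U, which Plk1 primes itself.

1. Find an antibody that recognizes phosphorylated mouse PBIP1, and use a gel that separates the slow and fast forms.
2. In each eluate, subtract background from the slow band and divide by the FLAG signal to get R. Then calculate F = R(ligand) / R(DMSO). Apparent inhibition is 1 − F.
3. Quantify the two forms separately in your inputs, since a steady total can hide dephosphorylation. If the slow form has faded, repeat with less ligand or a shorter exposure.
4. Make a resistant bait by changing a residue that the ligand touches. Human F559D serves for the allosteric pocket between W410 and F559, so check your binding site and align the mouse protein. Confirm in vitro that the mutant binds phosphopeptide and withstands the ligand.
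5. Run both baits side by side. Direct blockade lowers F for wild type while leaving it near 1 for the mutant. Anything lost from a fully resistant bait is indirect or off-target.
6. Estimate the direct block as 1 − F(wild type) / F(resistant). This correction is untested and assumes that indirect effects multiply recovery equally in both lines.

Keep step 3 even if the mutant looks perfect, because it can go on priming its own PBIP1. The supporting evidence is narrow and laboratories disagree, so probe the mutant eluates for BubR1 too. That will show whether the problem occurs in your mouse cells.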